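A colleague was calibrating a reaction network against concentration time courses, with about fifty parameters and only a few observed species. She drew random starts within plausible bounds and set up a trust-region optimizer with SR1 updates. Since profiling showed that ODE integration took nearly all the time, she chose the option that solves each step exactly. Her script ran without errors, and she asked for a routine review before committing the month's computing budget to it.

I would change one setting: solve the subproblem in the gradient–Newton plane. Her timing argument is reasonable, but even free exact solutions usually produce fewer successful starts for the gradients spent. What gets solved exactly is a quadratic built on estimated curvature, and the fuller search probably picks up more of its mistakes. SR1 in particular can report negative curvature that leads nowhere useful. Moving to BFGS or Gauss-Newton would not remove the concern.

Using the bound-scaled gradient ĝ and Hessian approximation H, she should build an orthonormal basis Q from ĝ and −H⁺ĝ. When H is indefinite, the eigenvector with the lowest eigenvalue replaces the second vector. She then minimizes ĝᵀQq + ½qᵀQᵀHQq inside the trust radius and scales Qq back.

The advantage has not appeared in every lab, so she should first give both settings one shared batch of starts. For each, she should tally finishes within two negative log-likelihood units of the overall best, then divide by all gradient evaluations used. If those two figures clearly favor her original setting, she should keep it.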